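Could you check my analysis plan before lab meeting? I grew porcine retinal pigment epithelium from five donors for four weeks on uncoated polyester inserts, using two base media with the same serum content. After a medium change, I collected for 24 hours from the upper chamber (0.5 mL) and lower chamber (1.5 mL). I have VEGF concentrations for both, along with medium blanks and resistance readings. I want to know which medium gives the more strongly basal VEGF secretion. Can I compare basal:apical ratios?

Yes, the ratio suits your question. It becomes misleading when a collection of only a few hours is used to rank cell polarity across coatings. Coated inserts can then read flat or reversed despite well-polarized cells, and the ranking should come from the location of a membrane marker such as bestrophin-1. Your inserts are all uncoated, so there is no coating effect to distort the comparison. You also collected for a full day, and secretion itself is what you want to measure.

Subtract the matching medium blank from each concentration, then convert to amounts. For each insert, the ratio is (basal concentration × 1.5 mL) ÷ (apical concentration × 0.5 mL). The volume correction matters most, because raw concentrations would understate your ratios threefold. A value above one means that more VEGF accumulated basally.

Check the resistance readings for obviously leaky inserts. Average replicates within each donor, then compare the media donor by donor. Report the amounts beside the ratios so that readers can see which side changed.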